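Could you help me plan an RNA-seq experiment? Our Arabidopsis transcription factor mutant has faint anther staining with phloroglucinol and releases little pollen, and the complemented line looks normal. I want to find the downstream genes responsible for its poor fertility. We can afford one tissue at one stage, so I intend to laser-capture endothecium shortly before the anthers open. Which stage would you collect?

Hold off on choosing, because nothing yet places the fertility defect in the endothecium. Phloroglucinol responds mostly to coniferaldehyde residues. An anther can lose that reaction, remain lignified and open on time, with little to shed because its pollen has died. Complementation would correct both traits even if they were unrelated, so you could spend your budget explaining only the colour.

First compare at least three mutant plants with three wild-type plants.

1. Stain sections from anther stages 11 to 13 with toluidine blue. Look for an open septum at 12 and an open stomium at 13, and follow pollen numbers throughout.
2. Put intact anthers in Alexander stain. Grains with cytoplasm turn purple, and aborted ones leave green shells.
3. Image endothecium autofluorescence in cleared anthers at matched settings to see whether lignin persists.

If opening fails or lags with pollen inside, endothecium is a reasonable target, particularly if fluorescence is also reduced. Collect it around stage 11, as its walls thicken. If opening is normal and grains collapse, collect whole anthers just before the first visible damage, sectioning younger buds if necessary.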